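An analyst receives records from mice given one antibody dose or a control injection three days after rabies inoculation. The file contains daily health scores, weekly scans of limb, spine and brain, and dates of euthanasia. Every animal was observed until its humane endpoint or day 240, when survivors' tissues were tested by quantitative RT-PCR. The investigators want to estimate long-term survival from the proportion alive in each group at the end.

Begin with what a survivor count contains. Of n treated animals, let C be durably protected and D(t) be alive on day t but destined to relapse. The observed proportion is then S(t) = [C + D(t)]/n, which exceeds true protection by D(t)/n.

Just after controls die, that excess can be large. A single dose can restrain virus without clearing it, allowing rebound two to three weeks later and deaths beyond two months, even in immunocompetent mice. Early health and clear brain scans cannot separate C from D(t). Only continued observation shrinks D(t), as postponed illness appears and is counted.

Here t is 240 days, months beyond the period when such deaths are expected. Delayed deaths are therefore already in the records, D(t) is reasonably taken as zero, and S(240) estimates C/n.

Proceed with the ordinary calculation. Divide survivors by starting animals, attach exact binomial intervals, and compare groups with Fisher's exact test. Report the RNA results separately, since survival and clearance differ. Relapse timing is inconsistent between laboratories, so read your own from the survival curve.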